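How could more drug leave more parasites? In liver cultures carrying dormant malaria, counts often fall with dose and then climb again as the host cells are poisoned. A damaged parasite is counted until it's cleared away, and possibly an ailing cell can't do the clearing.

And how could two indicators agree and both mislead? Overdrive growth signalling in a fly's developing wing, and two targets of the regulator Yorkie drop with no detectable loss of Yorkie activity, perhaps because a cell-death response suppresses them. The common thread seems to be a treatment with its own access to the readout.

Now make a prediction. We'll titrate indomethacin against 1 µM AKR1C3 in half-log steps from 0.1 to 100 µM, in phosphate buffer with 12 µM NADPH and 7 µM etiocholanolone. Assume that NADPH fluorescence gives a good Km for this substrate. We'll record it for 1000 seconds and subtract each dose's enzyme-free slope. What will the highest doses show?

Before you say "nearly zero activity", ask whether this drug also has access to the readout, because we'd mistake that for an effect on the enzyme. Fluorescence is our parasite count, one step removed from what we care about, and indomethacin dims it. What follows is particular to this assay. The enzyme's slope is tiny, and at high doses the blank can outrun it. Subtract, and the enzyme seems to run backwards. Other wells can land far above 100%, suggesting activation.

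That good Km told us nothing about performance with a quenching inhibitor. Could we calibrate NADPH at every dose? That changes the size of a negative rate and leaves its sign. We need to measure the steroid product, which has essentially no background. Stop each reaction at 1000 seconds with 200 µL cold acetonitrile, provided formation is still linear. Add internal standard, extract, derivatise and run GC-MS, then fit the IC50 to product formed relative to the uninhibited control.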